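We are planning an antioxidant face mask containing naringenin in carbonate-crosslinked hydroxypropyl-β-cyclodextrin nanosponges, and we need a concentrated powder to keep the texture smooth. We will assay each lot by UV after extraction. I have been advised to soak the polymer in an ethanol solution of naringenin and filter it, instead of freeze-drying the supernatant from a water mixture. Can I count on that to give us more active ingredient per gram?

Yes, you can. For this compound and network, the ethanol route delivers approximately ten times the loading of the water route, or around 200 mg of naringenin per gram of carrier, counting any on the surface. Making the powder for a cosmetic does not alter that, so you need no solvent comparison. For every gram of polymer, use 2 g of naringenin dissolved in 200 mL of absolute ethanol. Stir for 48 hours shielded from light, filter, allow 72 hours of drying at 25 °C, and formulate with the collected solid.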